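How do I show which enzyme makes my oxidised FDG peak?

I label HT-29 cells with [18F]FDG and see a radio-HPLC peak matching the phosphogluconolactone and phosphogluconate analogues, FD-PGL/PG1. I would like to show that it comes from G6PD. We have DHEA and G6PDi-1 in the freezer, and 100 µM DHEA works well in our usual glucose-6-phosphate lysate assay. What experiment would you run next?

Most people would add DHEA and wait for the peak to shrink. Provisionally, expect it to grow. Both of your drugs can raise FD-PGL/PG1, and uptake may double or more, even where G6PD knockdown removes most of the peak and H6PD knockdown leaves it nearly intact. Inhibition may depend on the substrate, although greater supply or slower product removal could also explain a rise. Steps 1 and 3 below matter most.

1. Test the fluorinated substrate. Run lysates with glucose-6-phosphate and FDG-6-phosphate separately, each with and without inhibitor. Begin with 30 mM substrate and 0.6 mM NADP+, and follow absorbance at 340 nm. Undetectable baseline activity towards FDG-6-phosphate does not exclude G6PD in cells.
2. Compare each drug with vehicle in cells, adding it an hour before or together with tracer. Label for an hour in 1 g/L glucose.
3. Knock down G6PD and H6PD separately, including a non-targeting control. Blot for both to choose the timing, usually about 72 hours, and label as above. Do this even if the drugs agree, because both can contradict the knockdown.
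4. Extract in cold 3:1 methanol and buffered saline. Run strong anion-exchange radio-HPLC with a phosphate gradient, identifying peaks against enzymatically prepared standards. Pool the lactone and acid, since the lactone hydrolyses spontaneously.
5. Using peaks at least five times background, calculate fraction = peak area / summed peak areas. Then estimate amount = fraction × uptake per cell.
6. Attribute the peak only to an enzyme whose knockdown reduces it. Look at FDG-1-phosphate as well, since a parallel increase suggests broader metabolic changes. More FD-PGL/PG1 does not demonstrate failed inhibition or greater native glucose flux.

This rests on little replication and lacks confirmation in animals. Results elsewhere are mixed, with H6PD appearing to affect uptake in some conditions, so determine the direction for each drug in your own HT-29 cultures.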